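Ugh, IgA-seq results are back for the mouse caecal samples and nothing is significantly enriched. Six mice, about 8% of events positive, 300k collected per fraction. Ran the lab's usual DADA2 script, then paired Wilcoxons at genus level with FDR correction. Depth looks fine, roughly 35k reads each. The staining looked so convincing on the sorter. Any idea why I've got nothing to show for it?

It's probably the test. With six pairs, the smallest possible two-sided exact Wilcoxon p-value is 0.031, so even perfectly consistent genera rarely survive FDR correction. Look for raw p-values stuck at that floor.

Keep genera above roughly 0.1% in either fraction of at least four mice, then run limma on centred log-ratios with mouse as a blocking factor, or a paired t-test in ALDEx2. Plot each mouse's positive to negative log ratio, and report the reanalysis as exploratory.

If those ratios are flat, try ASVs, since genera can mix coated and uncoated organisms. Then check post-sort purity and blanks, as carryover or reagent DNA makes fractions look alike. For confirmation, use 10 to 12 mice across several cages and test a few candidates chosen in advance.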